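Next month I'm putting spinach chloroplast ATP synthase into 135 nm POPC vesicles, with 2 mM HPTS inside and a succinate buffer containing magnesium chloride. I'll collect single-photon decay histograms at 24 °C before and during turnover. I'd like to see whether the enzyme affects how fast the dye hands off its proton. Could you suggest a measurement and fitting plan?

The customary choice is to take HPTS's bulk rate, about 9 ns⁻¹, as the baseline, but that is nearly twice the apparent rate in vesicles like yours. Encapsulation alone would look like an action of your enzyme.

Make a second preparation without synthase, keeping the loading identical. After reconstitution, desalt both on Sephadex G-25 NAP-10 columns, since any HPTS remaining outside disguises the slower trapped population. Collect 470 nm decays under 400 nm excitation and fit their early portion with your instrument response. I'd try 5 ns⁻¹ initially and let the fit find the value. We can't yet say whether the lipid or the lumenal solution produces the slowing, and this plan doesn't depend on the answer.

Resting enzyme may give a slight offset, and turnover should leave the trapped dye's decay essentially unchanged. For transfer at the interface, use 1 mol% C12-HPTS, which speeds up severalfold on activation. For your soluble dye, quote every rate relative to the desalted, synthase-free vesicles.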